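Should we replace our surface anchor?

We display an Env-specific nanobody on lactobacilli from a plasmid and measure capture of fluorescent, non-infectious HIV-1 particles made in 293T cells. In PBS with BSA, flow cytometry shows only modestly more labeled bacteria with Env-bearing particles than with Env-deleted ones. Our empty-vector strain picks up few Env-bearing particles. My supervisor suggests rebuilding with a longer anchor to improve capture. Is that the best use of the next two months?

Hold off on cloning, because your anchor may already work. Env-deleted particles can bind lactobacilli more readily than Env-bearing particles do, making good capture look marginal. They retain producer-cell glycoproteins that probably engage bacterial lectins, and BSA does not compete for those sites.

Make PBS with 2% BSA and 50 mM methyl-α-D-mannopyranoside (9.7 mg/mL). Match your stocks by p24, then test each on both strains, with and without sugar, using 3 × 10⁷ washed cells per tube. Incubate for 4–5 hours at 4°C, wash, fix in 4% formaldehyde and acquire.

Look for Env-deleted binding to fall to roughly a fifth while Env-bearing binding to display cells barely moves. This has little testing across strains, so titrate the sugar if background persists. Skip it if your nanobody recognizes mannose.

Judge the anchor by display minus empty-vector signal with Env-bearing particles in the same buffer, since sugar can raise the empty-vector value. Stain the display tag too, as perhaps only a third of cells display the binder. Consider rebuilding if capture remains poor relative to that fraction.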